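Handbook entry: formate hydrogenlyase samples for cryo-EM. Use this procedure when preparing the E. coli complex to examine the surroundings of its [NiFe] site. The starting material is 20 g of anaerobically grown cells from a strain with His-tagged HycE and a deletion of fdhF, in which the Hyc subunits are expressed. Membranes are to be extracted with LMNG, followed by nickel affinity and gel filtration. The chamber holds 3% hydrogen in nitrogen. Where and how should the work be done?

1. Work in the chamber, below 1 ppm oxygen. Air purification leaves the [NiFe] site impaired and hydrogen uptake roughly 20-fold lower.
2. Equilibrate degassed buffers inside for over 24 hours, so that they bring in no oxygen.
3. Make no allowance for FdhF. Anaerobic purification under hydrogen strips essentially all of that subunit, which is why work on its contacts is done in air. This strain has no FdhF to lose.
4. Take the gel-filtration peak containing the membrane subunits, check hydrogen uptake, and proceed to grids with the anaerobic sample as usual.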